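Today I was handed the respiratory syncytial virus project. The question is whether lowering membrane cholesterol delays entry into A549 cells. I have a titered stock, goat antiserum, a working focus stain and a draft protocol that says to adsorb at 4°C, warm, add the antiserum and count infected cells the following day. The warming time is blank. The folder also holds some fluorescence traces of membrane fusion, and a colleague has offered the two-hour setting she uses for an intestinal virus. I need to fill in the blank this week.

What I will actually count is virus that this antiserum can no longer stop, so I need the timing of that particular event. The fusion traces cannot supply it. Antibody escape may precede or accompany fusion, as with metapneumovirus, where it takes only minutes. It may also trail well behind genome release, as with astrovirus, where serum can give a half-time more than twice as long. The reason for that lag is unproven, and I have no conversion factor. My colleague's setting is no safer, since borrowing only makes sense for the same virus and a similar reagent.

First, I will choose the antiserum dilution, contact time and temperature, and hold them throughout. A new bleed will mean a new calibration.

Second, I will treat some wells before any warming. If they are not almost empty, either the serum is inadequate or my plates warmed during adsorption, and I must fix that.

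Third, I will run vehicle-treated cells at 0, 5, 10, 20, 30, 60, 120 and 240 minutes, each with a partner lacking antiserum. I need the early points because a fast virus would have finished by an hour, hiding a delay. I need the late ones because a slow escape would leave nothing to count early. If five minutes is already past halfway, I will repeat at one, two and three minutes. If counts are still rising at four hours, I will extend the series.

Fourth, I will divide each antiserum count by its partner and interpolate to 0.5. That time goes in the blank.

Fifth, I will compare depleted and vehicle cells there, each against its own partners, since cholesterol loss could change infection overall. A lower surviving share would suggest slower entry.

Last, I will check whether full escape curves and antibody-free fusion curves shift by similar factors. I will not subtract their midpoints or label my number an internalization time.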